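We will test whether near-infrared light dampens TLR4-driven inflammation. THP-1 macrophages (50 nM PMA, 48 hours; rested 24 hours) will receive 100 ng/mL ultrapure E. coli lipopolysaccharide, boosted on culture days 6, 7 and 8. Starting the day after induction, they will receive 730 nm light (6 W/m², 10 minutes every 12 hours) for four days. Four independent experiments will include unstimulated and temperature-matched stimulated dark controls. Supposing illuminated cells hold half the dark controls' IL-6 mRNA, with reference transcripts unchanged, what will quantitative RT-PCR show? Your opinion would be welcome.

Lipopolysaccharide binds TLR4 and MD-2 on PMA-differentiated THP-1 cells, activating NF-κB and inducing IL-6 transcription. Quantitative RT-PCR measures that transcript by the cycle at which its product crosses a threshold. Since the product roughly doubles each cycle, half as much template takes one extra cycle to get there.

Could the choice of stimulus give a misleading picture? Another trigger, such as a viral protein, might produce a response of different strength or light sensitivity, which would matter if the aim were to model that particular infection. Here the question concerns TLR4, and ultrapure lipopolysaccharide is its standard agonist, largely free of the lipoproteins that would also engage TLR2. Illuminated and dark cells receive the same doses on the same days, so the stimulus cannot itself create a difference between them. Temperature matching accounts for warming, and the unstimulated cells show how much IL-6 was induced.

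The assay should therefore show IL-6 crossing threshold about one cycle later in illuminated cells than in stimulated dark controls, with reference Ct values unchanged. With amplification efficiency near 100%, that is a ΔΔCt of about +1 and a relative expression of about 0.5. The four experiments will scatter around this value, so compare ΔCt values paired within each experiment and report the fold change with its confidence interval. The result would mean that 730 nm light roughly halves IL-6 mRNA in these TLR4-stimulated macrophages.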